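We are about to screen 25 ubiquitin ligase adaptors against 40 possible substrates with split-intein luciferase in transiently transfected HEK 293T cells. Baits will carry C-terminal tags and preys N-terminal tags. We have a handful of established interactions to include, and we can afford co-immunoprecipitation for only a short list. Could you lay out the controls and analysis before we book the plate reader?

Build the analysis around a background line measured on non-interacting pairs. The standard alternative, dividing by the two tag-only signals multiplied together, treats background as proportional to that product. In your system it goes up only about five times for each factor of ten. Division pushes high-product pairs too low and gives a ranking little better than uncorrected luminescence.

1. Measure every bait with a tag-only partner to obtain B, and every prey likewise to obtain P.
2. Recombine your constructs into pairs with no plausible reason to bind. Around 80 is a practical number. Take particular care that their B × P values extend across those of the candidates, because every score depends on this set.
3. Run these negatives in triplicate in the same experiment as the candidates, your established interactions and the tag-only controls.
4. Set some negatives aside. With the rest, fit log S = α + β·log(B × P), where S is the pair's signal and logarithms are base ten. Estimate both coefficients from your own plates.
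5. Give every pair the score log S − α − β·log(B × P), and sort downward. A pair at zero matches expected background, and a pair at one exceeds it tenfold.
6. Plot the reserved negatives' scores against log(B × P). They should form a flat band. If the fit is poor or bends, test the readout's linearity and measure expression directly. Mark any candidate lying beyond the negatives' range.
7. Choose a threshold. The negatives' 95th percentile is one reasonable choice and gives about 95% specificity. See where your established interactions fall relative to it.

A threshold strict enough to reject every negative will lose about half of the real interactions, so don't write off a substrate for scoring low. Spend your co-immunoprecipitations on the top-scoring pairs inside the calibrated range.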